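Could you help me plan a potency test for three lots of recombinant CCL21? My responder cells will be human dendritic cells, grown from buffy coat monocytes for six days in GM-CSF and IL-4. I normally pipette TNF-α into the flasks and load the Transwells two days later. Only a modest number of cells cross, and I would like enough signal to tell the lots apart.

Change the maturation step first. Your flasks still contain IL-4, which restrains TNF-α-driven expression of CCR7, the receptor your test depends on. Even 1 ng/mL is inhibitory, so replacing half the medium is unlikely to help enough.

On day six, pellet all the cells, floaters included, and wash them three times in plenty of cytokine-free RPMI. Culture them for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4 or IL-13.

Titrate every lot against the same cell preparation, including doses of 500–1000 ng/mL. Allow five hours across 8 µm pores in RPMI with 1% human albumin, and subtract that preparation's migration toward medium alone.

The evidence for withdrawal is limited and donors differ, so begin by maturing a portion of each donor's cells with IL-4 and leaving another immature. Compare migration and stain for CCR7, CD25 and CD83, since CD83 alone can pass cells that lack the receptor. Consider PGE₂ or a stronger stimulus only after this check.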